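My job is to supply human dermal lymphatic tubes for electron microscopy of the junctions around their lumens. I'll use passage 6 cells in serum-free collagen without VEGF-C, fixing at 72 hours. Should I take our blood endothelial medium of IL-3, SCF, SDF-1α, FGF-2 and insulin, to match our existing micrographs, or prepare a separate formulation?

Matching would impose one cell type's conditions on another. Living things differ in their requirements, so the newcomer may show far less than it can do. A soil bacterium can likewise make almost no iron-binding compounds on the customary succinate, yet plenty on glucose.

The blood medium is my succinate. In it, these lymphatic cells mostly form cords that appear to break up, for reasons still unproven. I could end up describing disintegrating contacts as normal lymphatic junctions.

I'll prepare the separate medium: the same five factors plus 100 µM IBMX and 10 µM each of forskolin, SB239063 and tubacin. Given from the first feed and renewed at 48 hours, it yields open, branched tubes within 48–72 hours. I'll confirm lumens in a CD31-stained sister gel before sectioning.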